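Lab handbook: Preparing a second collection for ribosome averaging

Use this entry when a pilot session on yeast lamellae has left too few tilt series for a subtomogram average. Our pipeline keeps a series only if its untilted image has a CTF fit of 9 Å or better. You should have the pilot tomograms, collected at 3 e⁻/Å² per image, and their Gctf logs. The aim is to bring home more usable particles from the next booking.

1. Keep the exposure unchanged. From roughly 1 to 9 e⁻/Å², extra electrons improve Gctf's confidence but barely extend untilted fits, so few additional series would pass.
2. Plot each pilot's fitted resolution, at zero lamella tilt, against local tomogram thickness, because thinner regions tend to fit further.
3. Mill to the thickness corresponding to 9 Å. Less depth means less defocus spread, which probably preserves the outer rings.
4. Recheck thickness and fitted resolution on the first new series, since a correlation does not guarantee the gain.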